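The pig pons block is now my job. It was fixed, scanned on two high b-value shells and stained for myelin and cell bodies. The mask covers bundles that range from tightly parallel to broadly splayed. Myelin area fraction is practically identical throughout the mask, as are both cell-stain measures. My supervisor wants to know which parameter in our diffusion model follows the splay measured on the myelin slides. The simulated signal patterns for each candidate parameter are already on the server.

Ordinarily I would regress on splay alone, which misleads when splayed voxels have less myelin: the inherited shift in spherical mean makes dispersion look like extra-axonal space replacing axons. Here, though, myelin fraction and the cell measures barely vary, so they have nothing to pass on to the slope. The simple regression stands.

I will fit each shell's mean and l=2 anisotropy against centred splay with an intercept, scale the slopes by its range, and score them against the simulated patterns. Then I will plot the winner against the data to confirm that it matches.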